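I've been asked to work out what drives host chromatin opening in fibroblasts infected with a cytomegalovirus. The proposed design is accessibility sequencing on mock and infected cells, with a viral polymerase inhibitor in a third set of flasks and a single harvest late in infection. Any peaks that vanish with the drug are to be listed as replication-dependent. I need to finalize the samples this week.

Blocking a herpesvirus polymerase leaves fewer templates and quiet late promoters, so I expect the treated flasks to lose viral RNA too. With HSV-1, such blocks erase tRNA induction in fibroblasts even though a nonreplicating ICP4 mutant still induces it. My peaks could be similarly deceptive.

I'll collect genome qPCR and total viral RNA from every condition. That means ERCC spike-ins in 500 ng of RNA, ribodepletion, sequencing, and viral reads divided by spike-in reads, times a million. I'll add a later harvest to catch slow peaks, plus a nonreplicating regulatory mutant if a neighbour has one. I won't build one before seeing whether the drug lowers viral RNA.

Unchanged viral expression under a verified block would talk me out of this worry. Otherwise, peaks that survive any verified block don't strictly need replication, while peaks lost everywhere stay unresolved, since the mutant may underexpress too. For those I'd try matching viral RNA by changing the dose.

I'll book the extra flasks and head the list "sensitive to polymerase blockade."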